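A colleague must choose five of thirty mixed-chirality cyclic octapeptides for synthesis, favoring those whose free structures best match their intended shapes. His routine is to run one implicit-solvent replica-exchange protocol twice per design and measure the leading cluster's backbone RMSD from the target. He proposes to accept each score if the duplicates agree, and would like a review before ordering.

That ranking risks rejecting good designs on reproducible, non-native folds. Duplicates for such peptides match better than different protocols do, so matching doesn't demonstrate convergence. He should simulate every design by both replica exchange and simulated tempering, under both Amber96 and Amber14SB. After removing the initial 10%, he should combine the four 300 K ensembles equally, align them, and cluster backbone principal components (80% of variance) using HDBSCAN. This dilutes protocol-specific errors and gives near-native structures for most peptides. He should order the five whose largest-cluster centroids lie closest to their targets.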